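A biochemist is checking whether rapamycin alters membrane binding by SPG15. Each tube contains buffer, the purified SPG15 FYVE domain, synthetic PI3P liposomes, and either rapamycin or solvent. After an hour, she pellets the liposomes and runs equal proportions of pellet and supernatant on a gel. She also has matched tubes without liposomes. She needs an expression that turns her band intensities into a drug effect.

Begin with what can occupy the membrane. In HeLa cells, rapamycin traps mTORC1 on lysosomes and drives SPG15 off, possibly through competition for Rags. A cellular model would therefore have to consider the kinase's location. These tubes contain neither mTORC1 nor Rags, so ordinary mass balance is sufficient.

Let P and S be the background-subtracted pellet and supernatant intensities, measured within the detector's linear range. All protein ends up in one fraction or the other, so the pelleted share is f = P/(P + S).

Some share, q, sediments without liposomes and is measured in the matching control tube. If a fraction b of the remainder binds membrane, then f = q + (1 − q)b. Rearranging gives b = (f − q)/(1 − q).

Calculate b separately for drug and solvent, and check that binding in solvent is clearly above zero. The effect is R = b(drug)/b(solvent), summarised across independent preparations with a confidence interval. A value near one with a narrow interval means that rapamycin has little effect on this domain's binding to liposomes.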